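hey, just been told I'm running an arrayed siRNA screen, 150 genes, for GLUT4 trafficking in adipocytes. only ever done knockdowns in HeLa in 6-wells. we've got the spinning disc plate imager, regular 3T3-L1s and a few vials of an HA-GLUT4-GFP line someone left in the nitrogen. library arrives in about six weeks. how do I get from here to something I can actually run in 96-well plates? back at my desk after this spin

I'd reverse transfect already differentiated regular 3T3-L1s and stain surface endogenous GLUT4. Tagged lines can respond normally to insulin yet miss knockdown effects, giving false negatives, and yours would need testing first. Six weeks is tight but workable, with each round taking about two weeks, so thaw a vial today and order control siRNAs and an antibody to extracellular GLUT4, such as LM048.

1. In weeks 1 and 2, test for mycoplasma and bank plenty of vials. Keep stocks below 70% confluence.

2. Start differentiating a batch weekly. Two days after confluence, give DMEM with 10% FBS, 0.5 mM IBMX, 0.25 µM dexamethasone and 1 µg/ml insulin for two to three days, then insulin alone for two. Add 2 µM rosiglitazone if differentiation is below 80%.

3. In weeks 3 and 4, optimise transfection. Detach day 6 cells and seed onto complexes in collagen-coated imaging plates. Start around 20,000 cells, 50 nM siRNA and 0.3 to 0.6 µl RNAiMAX per well, aiming for at least 70% knockdown at 72 to 96 hours.

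4. For the assay, serum starve for two hours in bicarbonate-buffered medium and give 0, 1 or 100 nM insulin for 20 minutes. LM048 is conformation-sensitive, so stain live, cold and without glucose, then fix in 4% PFA. Add a far-red secondary and Hoechst without detergent. Image about nine fields at 20x, scoring adipocytes. You want at least a fourfold response.

5. In weeks 5 and 6, pilot full plates with non-targeting, Rab10 (lowers the insulin response) and GLUT4 (checks staining specificity) siRNAs. Only start the library once these separate reproducibly.

6. Screen basal and submaximal insulin in three independent differentiations. Using the inner 60 wells with ten controls, that's 18 plates. Track total GLUT4 (separate antibody, after permeabilising) and cell counts too, and confirm hits with individual siRNAs.

If you need the HA line, confirm it's 3T3-L1 and knock down about ten known regulators, including Rab10 and Stx16, in both lines. Use it only if surface HA responses match endogenous GLUT4 responses in regular cells, co-staining surface transferrin receptor to check that the knockdowns act equally in both. Retest important negatives in regular cells.

If lipid transfection fails, electroporate. Unlike HeLa, adipocytes peel off easily, so pipette slowly and never aspirate dry.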